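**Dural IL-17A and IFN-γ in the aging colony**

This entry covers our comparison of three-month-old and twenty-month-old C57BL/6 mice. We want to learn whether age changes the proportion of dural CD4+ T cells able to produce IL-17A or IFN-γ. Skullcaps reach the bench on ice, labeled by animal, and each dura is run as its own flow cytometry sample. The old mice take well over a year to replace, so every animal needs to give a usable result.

1. **Peel the dura in ice-cold PBS and keep it intact.** The familiar routine of digesting before stimulating reportedly costs substantial viability, which makes percentages noisier.
2. **Stimulate now, before any enzyme is added.** This order is what matters most. Use RPMI, 10% serum, 10 mM HEPES, PMA (20 ng/mL), ionomycin (1 µg/mL) and brefeldin A for 4 hours at 37°C under 5% CO₂.
3. **Digest to free the cells.** Use collagenase D (2.5 mg/mL) and DNase I (125 µg/mL) for 30 minutes at 37°C.
4. **Take two sensible but untested precautions.** Include brefeldin A during digestion because its block is reversible, and pellet the stimulation medium to recover cells that have wandered out.
5. **Disperse, filter at 70 µm and wash twice.** This removes clumps and enzymes.
6. **Stain viability and surface markers before fixation.** The dye depends on intact membranes. Then fix, permeabilize and stain both cytokines.

Because the survival benefit remains unquantified, rehearse both orders on surplus mice, recording viability, live CD4+ numbers and cytokine staining, before using aged animals.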